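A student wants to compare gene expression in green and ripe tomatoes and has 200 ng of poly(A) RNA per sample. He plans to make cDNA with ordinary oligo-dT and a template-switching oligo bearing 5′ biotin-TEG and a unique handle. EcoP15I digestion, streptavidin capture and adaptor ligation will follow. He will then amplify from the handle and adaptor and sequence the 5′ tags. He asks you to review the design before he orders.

**What should he change, and why?** He should give the oligo-dT 5′ biotin-TEG as well, because this suppresses byproducts containing that primer's sequence.

**Won't the captured poly(A) ends spoil the library?** They should not, since exponential amplification requires the switching oligo's handle. They would be a concern if both oligos shared that handle or if beads provided the only selection.

**How can he tell whether the library is clean?** He should measure what share of pilot reads contain the primer, in either direction, before filtering. The improvement is sparsely documented, so he cannot assume complete removal.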